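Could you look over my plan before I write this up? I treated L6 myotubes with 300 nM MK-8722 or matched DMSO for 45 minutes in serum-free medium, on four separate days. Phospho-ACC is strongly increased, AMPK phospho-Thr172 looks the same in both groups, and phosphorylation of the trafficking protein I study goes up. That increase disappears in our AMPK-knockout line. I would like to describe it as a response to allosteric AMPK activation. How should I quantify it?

Your interpretation is reasonable, and the ordinary comparison with vehicle will serve. Such a claim becomes doubtful when MK-8722 is used at several micromolar or more, where it can disturb mitochondria and stimulate AMPK through rising AMP. A knockout would then be ambiguous, since it removes both routes. You used 300 nM for a short exposure, well below that range, and strong ACC phosphorylation with steady Thr172 is just what direct activation should look like. There is no reason to repeat the work at another dose.

1. Measure the bands from exposures within the detector's linear range, and subtract local background.
2. Divide each phosphoprotein signal by the corresponding total protein signal.
3. Calculate the log ratio of drug to DMSO for each day, treating days as your independent replicates.
4. Compare those ratios between parental and knockout cells, and show the individual values with a confidence interval.

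Put the ACC and Thr172 blots in the same figure, state the concentration and exposure time, and describe the response as downstream of allosteric AMPK activation.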